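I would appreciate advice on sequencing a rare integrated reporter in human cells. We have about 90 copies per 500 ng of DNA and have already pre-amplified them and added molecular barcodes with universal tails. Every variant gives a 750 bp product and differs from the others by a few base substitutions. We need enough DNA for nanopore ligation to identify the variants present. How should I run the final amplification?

A hasty plan would add repeated purifications to protect long products that your sample does not contain. Four ten-cycle rounds, with bead cleanup and one-third transfer into fresh mix, are worthwhile when scarce templates span roughly 0.7–10 kb and long ones must keep amplifying alongside short ones. Yours are all 750 bp, so none has a length advantage. Run one conventional PCR with the universal primers, using just enough cycles for your library. Confirm a single band of the expected size, clean it up, and proceed to ligation.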